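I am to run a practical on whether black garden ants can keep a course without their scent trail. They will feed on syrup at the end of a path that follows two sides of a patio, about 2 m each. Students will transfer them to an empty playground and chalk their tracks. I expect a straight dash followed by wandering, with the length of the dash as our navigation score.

My worry is that students will put down the chalk at the first corner in the track. With a similar layout, the harvester Veromessor pergandei turns well short of the bend's distance, heads roughly along the next leg's bearing, and scatters only after turning once more. Dash length would make that look like early failure. Garden ants may differ, so the class should find out.

I'll have them trace for five minutes and beyond a second turn, counting turns greater than 60° that persist for at least 20 cm. They'll put the compass at the start of each stretch. For the second stretches, they'll average the headings' sines and cosines, square and add those averages to get r², then multiply by the number of ants for Rayleigh's Z. If that shows direction, we'll compare the mean's 95% confidence interval with the homeward bearing of the side nearest the nest. Pooling the class's ants will help, as small samples can conceal direction.

One patio can't establish route memory. The worksheet will call a match reorientation, and scatter or doubling back to release probable search.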